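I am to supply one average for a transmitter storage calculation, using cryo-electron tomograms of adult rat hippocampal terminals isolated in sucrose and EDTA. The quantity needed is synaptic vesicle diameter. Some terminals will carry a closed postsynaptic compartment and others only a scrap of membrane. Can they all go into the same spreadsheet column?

The postsynaptic side would matter for a distance across the cleft. In some rat hippocampal preparations, an open patch goes with a cleft roughly 30% wider than in intact cultured synapses, while sealed terminals resemble the cultures. My measurement, however, lies wholly inside the presynaptic terminal, and vesicles average a little over 40 nm in both classes. The mix will not move my answer. I will measure diameters with one consistent membrane landmark, pool the terminals and report a single mean with its spread.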